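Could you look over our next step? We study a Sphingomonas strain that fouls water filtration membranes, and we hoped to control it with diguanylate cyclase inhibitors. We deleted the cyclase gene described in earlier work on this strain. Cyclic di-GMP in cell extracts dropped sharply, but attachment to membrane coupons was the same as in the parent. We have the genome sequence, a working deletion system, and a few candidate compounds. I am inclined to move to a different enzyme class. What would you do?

I would keep the cyclases on your list. Your extract measures the pooled output of all of them, so the drop identifies a major supplier. Attachment may depend on a minor supplier that you have not touched, and a compound reaching that enzyme could work well. Polyphosphate kinases in Acinetobacter baumannii offer a precedent, because PPK1B supports the bulk product whereas PPK1A is the copy needed for normal biofilm.

Start with a protein similarity search of your own genome, without relying on gene names. Expect several cyclases. Note any other family that could make the product, and confirm which gene you deleted.

Put most of your effort into deleting each candidate and measuring both cyclic di-GMP and attachment. Send every mutant to the coupon assay, even if its extract looks normal, and do not rank the copies by activity in vitro. Either shortcut could discard the one you want. If all the single deletions attach normally, build combined deletions to test for redundancy.

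Keep colony type and passage history the same across strains, and see whether fresh and passaged cultures behave alike.

Next, test your compounds against each purified cyclase. Use dose-response and growth curves to find a concentration that spares growth, then run the parent and all mutants with compound and with vehicle.

Analyze the results by two-way ANOVA, using attachment = genotype + treatment + genotype × treatment, followed by Tukey comparisons. Look for a mutant that attaches like the treated parent and loses nothing more on treatment. Make sure the assay could have detected a further loss. Continued sensitivity suggests another target, possibly another cyclase.

Finally, restore the gene to confirm the assignment, and report it for that isoform and for attachment specifically. Reports from other groups are mixed, so let these tests decide whether the pattern applies to your strain. Abandon the class only after covering every copy.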